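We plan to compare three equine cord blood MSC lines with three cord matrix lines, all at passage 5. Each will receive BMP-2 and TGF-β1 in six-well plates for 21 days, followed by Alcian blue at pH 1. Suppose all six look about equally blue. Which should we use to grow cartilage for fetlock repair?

Start with what produces the colour. The dye binds sulfated glycosaminoglycans, which are made inside cells and also occur outside cartilage. For any well, then:

Visible blue = stain in cells + stain in deposited matrix.

Equal totals need not mean equal deposits. Equine cord matrix monolayers stain inside the cells and cord blood monolayers outside them, yet they look comparably blue. In 3D, cord blood cells build abundant cartilage matrix and cord matrix cells build little.

It is tempting to rank on the second term alone. However, intracellular blue could be a trait of cord matrix that is unrelated to capacity, so record location at 20× with phase contrast and measure matrix building directly.

Seed 500,000 cells in 20 µl per 5 × 2 mm type I/III collagen sponge and leave for 1 hour at 37 °C. Culture for 28 days at 21% oxygen in incomplete chondrogenic medium, with and without 50 ng/ml BMP-2 plus 10 ng/ml TGF-β1. For the fetlock work, take the lines whose induced sponges contain the most safranin O-positive matrix and type II collagen.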